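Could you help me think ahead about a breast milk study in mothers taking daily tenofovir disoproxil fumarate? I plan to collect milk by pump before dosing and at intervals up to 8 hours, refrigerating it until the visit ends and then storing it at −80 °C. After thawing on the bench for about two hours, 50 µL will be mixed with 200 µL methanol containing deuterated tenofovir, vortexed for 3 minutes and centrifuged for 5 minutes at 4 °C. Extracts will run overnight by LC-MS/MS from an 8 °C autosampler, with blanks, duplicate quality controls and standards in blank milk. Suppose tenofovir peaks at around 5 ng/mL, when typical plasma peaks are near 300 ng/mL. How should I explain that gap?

A milk peak of 5 ng/mL is about 2% of the plasma peak, so an artefact would have to hide some 98% of the drug to explain the gap. Degradation during refrigeration, thawing or the overnight run is an unlikely cause. The disoproxil prodrug is labile, but tenofovir itself is a stable phosphonate that resists milk esterases and phosphatases.

Poor recovery or ion suppression could lower the signal, but polar tenofovir has little affinity for cream or protein, and the deuterated standard and milk calibrators compensate for such effects. The quantification limit should simply lie comfortably below 5 ng/mL. Milk could also peak later than plasma, although sampling through 8 hours, together with a predose sample during daily treatment, leaves little room for a vastly higher missed peak.

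The gap is best explained by limited transfer into milk. The prodrug crosses the gut because its charges are masked, but it is rapidly hydrolysed during absorption. Circulating tenofovir is largely a dianion and crosses the mammary epithelium poorly, despite little plasma protein binding. At a milk intake of 150 mL/kg/day, an infant would receive at most roughly 0.75 µg/kg/day. A formal milk-to-plasma ratio would require paired concentration-time curves.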